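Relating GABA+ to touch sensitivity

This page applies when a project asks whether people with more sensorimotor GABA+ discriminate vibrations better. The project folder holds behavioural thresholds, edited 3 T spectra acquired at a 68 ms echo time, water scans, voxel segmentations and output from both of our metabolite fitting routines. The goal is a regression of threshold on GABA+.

1. Ignore which routine has smaller residuals. Without macromolecules in the basis, GABA can expand over them and an unrelated 3.2 ppm feature, distorting your predictor while looking tidy.
2. View the averaged components. Keep fits with no spread across 3.2 ppm and no baseline hump at 3.0 ppm, because leftover peaks matter less than misassigned area.
3. Rank-correlate water-scaled, tissue-uncorrected values with grey matter fraction, which GABA follows. Distrust a clearly poorer routine, but favour step 2 in small cohorts, where this indirect test is noisy.
4. Only then run the regression, since contaminated estimates can hide an association.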